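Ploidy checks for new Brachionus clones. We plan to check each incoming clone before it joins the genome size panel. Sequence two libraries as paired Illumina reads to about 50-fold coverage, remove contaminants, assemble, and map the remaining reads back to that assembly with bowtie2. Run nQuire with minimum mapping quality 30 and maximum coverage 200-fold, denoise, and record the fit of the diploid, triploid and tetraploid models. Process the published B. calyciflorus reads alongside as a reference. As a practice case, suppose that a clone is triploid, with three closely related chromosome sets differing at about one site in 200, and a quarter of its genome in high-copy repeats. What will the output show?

Let's start with what a variable site looks like. With three chromosome sets collapsed onto one assembly, an allele sits on either one copy or two, giving frequencies of one third and two thirds. At 50-fold coverage, that means about 17 reads against 33, with a sampling spread of roughly 0.07. One variable site in 200 gives us hundreds of thousands of observations, so those peaks should be clear.

Could repeats spoil this? Collapsed copies can create false variants at arbitrary frequencies, but they would have to rival the true sites after filtering. High-copy repeats that collapse will generally exceed our 200-fold ceiling, while those assembled separately tend to map ambiguously and fail the quality cutoff. Some low-copy paralogues will survive, but they should form a minor background, which denoising reduces. We still have most of the other three quarters of the genome.

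We might also worry that the assembler separates the haplotypes, leaving two together and creating a peak at one half. That would need to happen across much of the genome. At 0.5% divergence, a short-read assembly should mostly collapse them, and reads carrying a mismatch or two will generally map well.

So we expect two peaks near 0.33 and 0.67, with the triploid model having the highest likelihood of the three and the smallest delta log-likelihood from the free model. Diploid and tetraploid fits will be clearly worse. The B. calyciflorus reference, if diploid and sufficiently heterozygous, should peak near 0.5. The check should correctly identify our clone as triploid.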